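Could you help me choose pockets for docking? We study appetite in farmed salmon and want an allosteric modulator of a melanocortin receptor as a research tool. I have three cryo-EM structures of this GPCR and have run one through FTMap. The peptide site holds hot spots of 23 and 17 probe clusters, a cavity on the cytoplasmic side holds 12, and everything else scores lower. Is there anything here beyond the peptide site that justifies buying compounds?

Yes, keep the cytoplasmic cavity, because it ranks third. The customary requirement of 16 clusters comes from soluble proteins, and interior GPCR pockets can bind potent modulators with only 7 to 13. Your peptide site is probably drawing off much of a limited supply of clusters.

I would proceed as follows.

1. Trim all three structures to the seven-helix domain and rebuild missing side chains.
2. Submit each to FTMap and FTSite.
3. Retain any pocket that reaches either program's top three in any structure. In FTMap, that means hot spots 0 to 2.
4. Before dropping a pocket, add up its hot spots that share a cavity and lie within roughly 5 Å, and see whether it now makes the top three. This step rests on individual examples.
5. Overlay bound ligands and lipids to label their sites.

Try the same procedure on a related receptor with a known modulator, and accept lower ranks if it misses that site. The survivors are only candidates, so start with a modest compound order.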